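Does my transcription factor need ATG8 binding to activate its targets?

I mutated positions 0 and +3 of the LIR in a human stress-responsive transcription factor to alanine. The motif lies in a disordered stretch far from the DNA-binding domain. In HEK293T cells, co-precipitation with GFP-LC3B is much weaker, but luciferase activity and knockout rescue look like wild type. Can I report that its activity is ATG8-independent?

You can't yet, because such mutants can lose LC3B while keeping enough other ATG8 partners to function normally. Make a ten-residue deletion, −1 through +8, to remove the core plus its C-terminal flank. Run it, your current mutant and wild type against LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2, extracting nuclei efficiently. Then repeat the reporter and rescue with both mutants. Normal activity argues for independence only if binding is strongly reduced for every paralog that wild type binds. That deletion window comes from one protein, so let your pull-downs guide its limits.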